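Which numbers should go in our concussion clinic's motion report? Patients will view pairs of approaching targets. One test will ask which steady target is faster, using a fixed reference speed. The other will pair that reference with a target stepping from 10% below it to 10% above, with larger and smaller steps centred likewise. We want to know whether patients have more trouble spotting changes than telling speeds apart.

The usual choice is the total step, but that can make equally sensitive patients seem about 1.4 to 2 times worse at spotting changes. Your example spans 20% of the reference, while the targets differ by just 10%. Score both tests as final speed minus reference, and compare thresholds at 75% correct, listing total steps separately. Similar thresholds alone won't prove equal sensitivity. Report extra trouble with changes only when the confidence interval for the rescored change-to-steady ratio stays above 1.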